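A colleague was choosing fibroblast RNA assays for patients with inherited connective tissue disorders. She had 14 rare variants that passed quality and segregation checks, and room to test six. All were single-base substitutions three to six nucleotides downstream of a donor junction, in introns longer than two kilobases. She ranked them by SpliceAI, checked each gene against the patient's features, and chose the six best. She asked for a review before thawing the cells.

Her ranking is appropriate, and she can thaw the cells.

A SpliceAI shortlist needs supplementing when candidates lie toward the acceptor end of an intron. There, a change that destroys a branchpoint can score low or zero, beyond the rescue of a gentler cutoff. Such candidates need their own selection by overlap with mapped branchpoints, together with a check for new acceptor dinucleotides between the branchpoint and the natural acceptor.

All 14 of these substitutions sit beside donors in long introns. They are far from the last 100 nucleotides, where that search operates, so it would add nothing and no assays need to be held back for it. The likely mechanism is weakened donor recognition, which SpliceAI is well suited to assess.

She should look at where any alternative donors are predicted and design RT-PCR to reveal their use, as well as exon skipping and intron retention. Control fibroblasts should be processed alongside. Any abnormal product can then be weighed with segregation and phenotype in the usual way, while the eight untested variants remain unresolved.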